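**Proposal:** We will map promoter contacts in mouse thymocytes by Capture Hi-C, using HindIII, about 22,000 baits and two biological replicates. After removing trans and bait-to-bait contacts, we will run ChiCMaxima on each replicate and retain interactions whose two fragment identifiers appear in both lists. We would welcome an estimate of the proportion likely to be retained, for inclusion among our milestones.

**Review:** The retention rule treats an estimated position as though it were a fixed label. Wherever a broad signal is sampled sparsely, its apparent summit wanders between samples, and a test of identity records two sightings of one thing as a disagreement.

Here the broad signal is a promoter's contact peak, and the summit is the called fragment. A shift of one fragment would remove a real loop from your map. You may well retain under 10%, and a panel could take that to mean that the libraries had failed.

Good replicates often disagree at the exact fragment, to a degree that depends on the caller. Switching to GOTHiC might bring you near 50%, yet its calls can overlap active chromatin least often. I would change the matching rule instead. For every call, find the distance to the same bait's nearest call in the other replicate, and set a tolerance from those distances, beginning with 20 kb, or about five fragments. Roughly 35–40% may then agree, though that guide rests on one lab and experience elsewhere is mixed. Check it on your libraries before making it a milestone. Promise both exact and tolerant figures with their denominators, retain calls supported within the tolerance in both replicates, and describe them as contacted regions, since 20 kb cannot resolve individual enhancers.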